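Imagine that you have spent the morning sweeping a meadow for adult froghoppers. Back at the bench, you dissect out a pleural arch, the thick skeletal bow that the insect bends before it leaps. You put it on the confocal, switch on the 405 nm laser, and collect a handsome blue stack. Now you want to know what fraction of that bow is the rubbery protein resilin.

The blue cannot tell you, because chitinous cuticle glows blue under that laser too. Count those voxels and you will probably credit resilin with some of the stiff skeleton.

Instead, stain the arch overnight with Acridine Orange, at 0.01 mg/ml in PBS with 1% Triton X-100. Excite the stained resilin at 488 nm and collect 520–580 nm. Keep 405 nm for cuticle, collecting 410–465 nm. Mark the stained voxels first, call the leftover blue ones cuticle, and divide resilin by their sum. The dye is not specific, so compare it with a wide-field ultraviolet photograph taken beforehand.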